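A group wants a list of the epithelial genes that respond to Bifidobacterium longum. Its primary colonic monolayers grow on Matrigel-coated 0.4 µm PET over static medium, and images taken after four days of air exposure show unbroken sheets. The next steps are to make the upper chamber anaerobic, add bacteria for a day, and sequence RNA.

Sequenced RNA comes from whichever cells remain attached. On this support, anaerobic coculture can kill or detach most cells, so differential expression would mix bacterial signaling with injury and selective survival. Subtracting sterile controls cannot remove damage that bacteria worsen. The sheet must therefore be preserved.

Larger pores alone prevent confluence, so cells need a continuous surface over them. Use 8 µm PET, activate it with plasma, aminosilane and glutaraldehyde, dry collagen I onto it as a roughly 5 µm film, and coat with Matrigel. Evidence is limited, so verify whole-membrane coverage after a pilot coculture before sequencing.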